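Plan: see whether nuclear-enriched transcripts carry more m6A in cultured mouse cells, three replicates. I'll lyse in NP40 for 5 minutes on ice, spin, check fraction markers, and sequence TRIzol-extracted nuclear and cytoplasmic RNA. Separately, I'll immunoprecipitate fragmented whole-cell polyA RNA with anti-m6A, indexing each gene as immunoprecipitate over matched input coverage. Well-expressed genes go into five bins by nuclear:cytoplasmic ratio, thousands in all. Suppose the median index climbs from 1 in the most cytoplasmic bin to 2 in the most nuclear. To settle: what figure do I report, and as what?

I start with what the two measurements share. Localisation comes from the fractions, while methylation comes from a separate whole-cell preparation, so noise in a common denominator cannot manufacture the trend. Dividing immunoprecipitate by matched input accounts for abundance, and using well-expressed genes limits unstable ratios.

Could fractionation misassign transcripts? A brief NP40 lysis can leave some endoplasmic reticulum and its RNA in the nuclear pellet, and nuclear RNA contains introns that could inflate counts for long genes. Clean markers, including one for the reticulum, and exon-based counting address these concerns. Modest leftover mixing would mostly blur the bins. To create a twofold gradient across thousands of genes, contamination would have to be both extensive and strongly selective for methylated RNA, which seems unlikely.

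I also consider what the index represents. Because the RNA is fragmented, it reflects methylated fragments relative to all fragments from a gene, so a longer transcript does not automatically score higher. Antibody background and fragments carrying several sites make the scale imperfect, so I cannot convert it into methyl groups per molecule.

Finally, m6A can speed cytoplasmic decay, which would raise the nuclear:cytoplasmic ratio without any nuclear retention, and exon structure may influence both properties. Those could explain the association, but they would not make it false. My question is only whether nuclear-enriched transcripts carry more of the mark.

I would report a twofold higher median m6A enrichment index, defined as immunoprecipitate over input in whole-cell polyA RNA, in the most nuclear bin than in the most cytoplasmic bin. I would show all five bins and the ratio for each replicate. This is a gene-level association between nuclear enrichment and relative m6A signal. It does not show that m6A causes retention, or that nuclear copies of a transcript are more methylated than its cytoplasmic copies.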